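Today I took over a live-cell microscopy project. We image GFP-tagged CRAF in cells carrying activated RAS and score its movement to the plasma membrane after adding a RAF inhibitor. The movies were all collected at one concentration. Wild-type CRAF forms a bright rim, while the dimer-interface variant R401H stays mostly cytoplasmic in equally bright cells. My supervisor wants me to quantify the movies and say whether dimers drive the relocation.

GFP shows me where the protein is, but it cannot show whether inhibitor is on it. The corresponding BRAF mutation weakens binding of some inhibitors, so a cytoplasmic variant might just be poorly occupied. I cannot assume the same size of effect in CRAF, and scoring more cells will not reveal it.

Before booking the microscope, I will compare our drug's binding to the two purified domains by tracer competition. Each needs its own tracer Kd for Ki = IC50 / (1 + [tracer]/tracer Kd), with protein kept low enough to avoid depletion. If R401H binds less tightly, I will image a dose series reaching correspondingly higher and check target engagement in cells. A rim that returns would mean our single dose had missed a shifted curve.

I also need a cellular dimerization assay at those concentrations. An absent rim supports a dimer requirement only when drug binding is preserved and dimers are gone. Otherwise I will report the localization difference with its cause unsettled. Any new inhibitor gets its own checks.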